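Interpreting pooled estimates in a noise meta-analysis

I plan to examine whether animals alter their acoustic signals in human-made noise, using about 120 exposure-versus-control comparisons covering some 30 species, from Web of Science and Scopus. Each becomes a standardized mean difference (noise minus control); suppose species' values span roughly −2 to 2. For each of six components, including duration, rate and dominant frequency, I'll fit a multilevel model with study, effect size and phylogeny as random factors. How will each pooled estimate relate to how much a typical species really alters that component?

Your pooled estimate responds to direction as well as size. A species that lengthens its calls by 1.5 standard deviations and one that shortens them equally average to zero, just as two unresponsive species would. Both strategies are plausible in noise, and your range makes the cancellation substantial. Values spread evenly from −2 to 2 would average zero while the typical change was about 1. The random factors record that spread as variance without restoring it to the mean.

Could sampling error alone produce the spread? If no species responded, comparisons with ten animals per group would have standard errors of roughly 0.45, and species means based on four independent comparisons would mostly fall within ±0.5. Unless your extremes come from single tiny studies, much of the range is real.

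Each pooled estimate will therefore give the net directional shift and understate how much a typical species changes wherever signs are mixed, possibly landing near zero despite strong responses. The two will agree only for components that shift consistently one way. Add a non-phylogenetic species term, and report heterogeneity and prediction intervals. Estimate magnitude from the folded distribution of modelled true effects, since raw absolute values would average roughly 0.35 in that example even with no response.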